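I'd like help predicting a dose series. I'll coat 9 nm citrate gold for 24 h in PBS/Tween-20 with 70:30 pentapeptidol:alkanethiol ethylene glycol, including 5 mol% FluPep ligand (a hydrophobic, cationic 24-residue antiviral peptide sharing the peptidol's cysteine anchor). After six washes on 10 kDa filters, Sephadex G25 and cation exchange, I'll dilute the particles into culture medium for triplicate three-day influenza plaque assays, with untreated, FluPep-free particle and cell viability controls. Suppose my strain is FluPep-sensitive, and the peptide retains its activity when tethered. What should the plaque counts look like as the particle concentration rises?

The peptidol and alkanethiol pack into a dense, sulfur-anchored layer whose hydrophilic surface keeps gold dispersed in salt. Could FluPep loosen it enough to cause aggregation in medium? It uses the same anchor and makes up only one ligand in twenty, leaving 95% of the protective matrix. The particles will also have come through a day in PBS and salt elution, so those you recover should stay dispersed.

Expect plaque counts to fall as particle concentration rises, roughly sigmoidally on a log scale, from untreated levels towards a low plateau. FluPep-free particles should stay near untreated counts, with viability preserved. The midpoint will depend on your strain, so begin with tenfold dilutions.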